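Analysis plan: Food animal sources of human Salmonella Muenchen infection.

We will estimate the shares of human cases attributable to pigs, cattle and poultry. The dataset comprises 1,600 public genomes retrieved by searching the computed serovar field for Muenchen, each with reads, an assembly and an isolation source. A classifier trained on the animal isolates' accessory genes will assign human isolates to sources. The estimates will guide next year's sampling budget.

Serovar membership will be settled before training. Precomputed calls may disagree with a local run of the same program, predominantly in one direction. An unrecognised relative common in one animal would then contribute genes that the classifier mistakes for host markers. We will budget for roughly one genome in twenty needing review. That expectation has narrow support and lacks laboratory confirmation, so we will determine our own rate.

1. Every isolate will be retyped with local SeqSero2, with bettercallsal on reads and with SISTR on assemblies. The downloaded label and SISTR's antigen, core genome MLST (cgMLST) and overall calls will occupy separate columns.
2. Concordance for each pair of sources will equal matching calls divided by isolates compared. Conflicts will be grouped by alternative serovar and antigen, with incomplete formulas tallied apart.
3. Isolates with multiple bettercallsal serovars and SISTR quality warnings will be withheld as probable mixtures, whose combined antigens can suggest a third serovar.
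4. References, preferably laboratory-confirmed, will be added for every alternative observed.
5. Disputed isolates, undisputed isolates and references will enter trees of fliC or fljB for H antigens, or rfb for O antigens.
6. The cgMLST allele profiles and pangenome gene content will be clustered separately.
7. A group will be excluded when local calls, the antigen tree and clustering jointly contradict Muenchen. A cgMLST label of Muenchen will not rescue it, because nearest-reference naming can overlook an antigen difference, as can seven-gene MLST.
8. Groups challenged only by genome similarity will remain unresolved, since one serovar can span several lineages. Obtainable representatives will be tested with antisera.
9. Attribution will be run with and without unresolved groups, and both estimates reported.

We will not describe typing agreement as accuracy, because bettercallsal's reference names come from the same database. Our search also misses Muenchen genomes filed under other names.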